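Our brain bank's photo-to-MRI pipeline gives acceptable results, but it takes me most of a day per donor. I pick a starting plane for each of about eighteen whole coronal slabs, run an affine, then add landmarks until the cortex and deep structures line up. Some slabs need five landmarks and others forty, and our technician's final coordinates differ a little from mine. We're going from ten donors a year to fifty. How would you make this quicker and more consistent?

I'd register each donor's slabs together as one ordered stack, then correct only the failures by hand. Shared orientation and spacing replace eighteen subjective starting planes with one. Slabs needing forty landmarks are probably on the wrong plane or contain pieces that have moved.

1. Standardize the inputs. Use a cutting guide for even slabs, typically 10 mm, and a fixed overhead camera with a scale and contrasting matte background. Always photograph the same face, in order.

2. Mask the cut faces automatically, with a quick review to remove cortex visible beyond the face.

3. Fit the stack to the MRI. Try FreeSurfer's photo reconstruction tools before writing your own, as they take dissection photographs, slab thickness and a reference such as an MRI brain mask.

4. Refine each slab's depth and tilt automatically, followed by an affine and a stiff warp in ANTs or elastix. Set the warp up in 3D to optimize sparse in-plane and through-plane displacements together, with room for 7 mm or so in depth, since stretching can't fix a depth error. The fissure can open or close and the hemispheres may slide front to back, putting one flat cut at two MRI depths. Where both sides and the midline won't align together, fit once with each hemisphere's 3D mask, blend the transforms and check the callosum. Fit displaced temporal lobes separately too.

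5. Review one sheet of overlays per donor. For failures, recheck the plane first, then use eight to twelve landmarks from a written list, such as ventricular corners and sulcal fundi.

6. Agree on a stopping rule, such as error under 2 mm at landmarks left out of the fit, and save every transform.

Pilot this on three to five finished donors, including an awkward one. You and your technician should each process two of them independently, recording hands-on time and coordinate differences. Small disagreements are normal and harmless if well below your block size. One to two hours of manual work per donor is a reasonable target.

If you only need coordinates for sampled blocks, refine just those slabs, which may be the biggest immediate saving. If uneven cutting remains the bottleneck and you scan well beforehand, donor-specific printed molds largely fix the planes in advance, at the cost of a long print each.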